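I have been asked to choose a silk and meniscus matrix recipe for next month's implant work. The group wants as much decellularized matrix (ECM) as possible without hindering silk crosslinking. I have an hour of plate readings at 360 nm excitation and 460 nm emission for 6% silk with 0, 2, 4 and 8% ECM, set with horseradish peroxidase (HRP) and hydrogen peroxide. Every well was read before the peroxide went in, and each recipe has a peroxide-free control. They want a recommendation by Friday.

The natural first move is to subtract the starting readings, rank the plateaus and reject any recipe that falls below plain silk. That assumes the background holds still. But ECM's own fluorescence can fall for about ten minutes once HRP and peroxide are both present, and more peroxide deepens the fall. My starting readings come too early to show this, and my controls never react. Bright silk could conceal the loss, so I might reject a good recipe.

I need another plate before I recommend anything.

1. I will prepare silk alone, every blend, and ECM alone at 2, 4 and 8%, all with identical HRP and peroxide doses. Additional ECM wells without HRP will show drift.
2. I will read just before adding peroxide, straight afterward, and at least every five minutes. F(0) is the earlier reading if dilution is negligible, and otherwise the first one after addition.
3. For silk and blends, I will calculate F(t) − F(0), giving S(t) and B(t).
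4. For each ECM batch and concentration, I will find tmin, the time when the averaged ECM-only trace is lowest.
5. From then onward, each ECM well gives E(t) = F(t) − F(tmin). I will report D = F(0) − F(tmin) separately. Crosslinking during the dip cannot be recovered.
6. I will plot B(t) beside S(t) + E(t). They need not agree. An excess could mean that silk lessens the dip or bonds with ECM, so subtracting ECM from a blend will not necessarily isolate silk crosslinking.
7. I will add D to each blend's plateau as a rough check. If that changes which recipes pass, those choices remain unresolved.

The evidence for this dip is narrow, and its size inside blends is unknown. If our ECM shows none, ordinary subtraction will do. Either way, I will confirm that my chosen recipe forms a stable gel, since fluorescence can rise without one.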